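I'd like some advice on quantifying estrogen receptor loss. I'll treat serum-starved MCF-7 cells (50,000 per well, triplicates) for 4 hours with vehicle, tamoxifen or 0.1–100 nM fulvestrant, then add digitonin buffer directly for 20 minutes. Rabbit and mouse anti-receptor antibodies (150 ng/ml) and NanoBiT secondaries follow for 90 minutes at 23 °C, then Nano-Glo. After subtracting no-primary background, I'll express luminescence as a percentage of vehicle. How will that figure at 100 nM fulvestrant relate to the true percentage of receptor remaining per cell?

Your percentage of vehicle should be a good approximation of the percentage of receptor remaining per cell, averaged over the well. A reading of 25%, for example, would mean that roughly a quarter remains.

Light is produced when both primary antibodies bind the receptor and their secondaries bring the NanoBiT fragments together. The main thing that could break this proportionality is an excess of receptor over antibody, which would depress the vehicle signal and make degradation look smaller. The amounts argue against that. At roughly 30,000–100,000 receptors per cell, 50,000 cells contain about 2.5–8 fmol, or 25–80 pM in an assumed 100 µl. Each primary at 150 ng/ml is about 1 nM, an excess of roughly tenfold or more. Binding need not be complete, because approximately the same fraction of receptor will be detected in vehicle and treated wells.

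The signal per well also stands in well for the amount per cell. Four hours is long enough for substantial fulvestrant-induced degradation, but too short for an appreciable difference in the number of serum-starved MCF-7 cells. Adding digitonin directly means that no cells are lost in washes and no receptor is discarded in a pellet. Subtracting the no-primary signal removes the light from spontaneous NanoBiT association, which would otherwise inflate the lowest readings.

Expect a dose-dependent fall with fulvestrant, with 100 nM at or near the bottom plateau and some receptor still detectable. Tamoxifen should stay near vehicle or somewhat above it, since it binds the receptor without driving comparable degradation. You can report the background-subtracted figure, with its replicate variation, as the percentage of receptor remaining at four hours.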